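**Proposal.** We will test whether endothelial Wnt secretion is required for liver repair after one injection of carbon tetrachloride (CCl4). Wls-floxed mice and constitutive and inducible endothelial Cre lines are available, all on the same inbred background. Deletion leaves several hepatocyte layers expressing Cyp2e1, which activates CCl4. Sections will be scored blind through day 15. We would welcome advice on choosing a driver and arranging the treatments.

**Review.** Strain differences in sensitivity would be most reviewers' concern, but the shared background deals with that.

Mine is that the only assurance of a response is the presence of something needed to start it. Early signs often survive when a more demanding step fails. At synapses, two fusion proteins still give an association signal after cutting their partner has abolished transmitter release.

Here the surviving sign is Cyp2e1, and relying on it would overestimate necrosis. Mice that lose endothelial Wls before a single dose can show no detectable injury, possibly because the positive cells activate too little CCl4. Their intact sections could be misreported as excellent repair. The evidence is limited, and other zonation mutants show reduced or unchanged injury, so damage must be measured in each genotype.

I recommend Cdh5-CreERT2, which lets zonation stay normal until dosing. Inject CCl4 on day 0 and follow with three consecutive daily tamoxifen doses. Treat Cre-only controls identically, and include both genotypes without CCl4. Require similar serum ALT and AST rises on day 2, supported by histology and perivenous F4/80-positive macrophages on days 3–5. Only if those agree should differences on days 7 and 15 be assigned to repair.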